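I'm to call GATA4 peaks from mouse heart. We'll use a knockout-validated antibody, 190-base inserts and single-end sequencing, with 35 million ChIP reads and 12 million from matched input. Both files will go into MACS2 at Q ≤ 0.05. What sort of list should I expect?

Antibody specificity is the obvious worry, but the knockout validation covers that. I'm less sure about letting one thinly sampled library define another's background. Wherever a reference reads too low, ordinary fluctuations above it can pass for signal.

Given an input, MACS2 takes its local rates from there instead of from the ChIP's surrounding 10 kb. That is probably why input can multiply calls severalfold in liver. The evidence is thin, and for heart it's only a suspicion, but my list could be too long and credit GATA4 with genes it never binds.

So I can't count on matched input as a safeguard. I'll call with and without it, using `--nomodel --extsize 190 -q 0.05`, and remove blacklisted regions from both lists. Taking the input-only calls separately, I'll compare summits with flanks, and motif frequency with matched random regions. If they're convincing, the input stays. If they're mostly flat and motif-poor, I'll use the no-control list, minus sites with an obvious input pileup.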